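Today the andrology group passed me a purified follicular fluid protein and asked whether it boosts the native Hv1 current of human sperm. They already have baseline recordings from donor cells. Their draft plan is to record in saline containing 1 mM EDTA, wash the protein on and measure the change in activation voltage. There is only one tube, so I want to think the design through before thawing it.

A quick run of that plan could understate the protein's effect or wrongly call it inactive, because EDTA moves the baseline itself. In HEK293T cells, external chelator shifts Hv1 by something like −40 mV and can hide albumin completely. In sperm I expect nearer −10 mV, with albumin still effective, but I cannot assume that for a new protein. I need to measure the masking here.

First, my main bath will omit chelator and added divalents. I will start from 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, with 100 mM Bis-Tris replacing HEPES in the pipette at pH 6.5. Those recipes are for transfected cells, and sodium passes through sperm CatSper channels when divalents are absent, so I will substitute an impermeant cation and check that the current reverses near the proton equilibrium potential.

Second, the earliest aliquots go to four conditions at one pH: no addition, protein, 1 mM EDTA, and protein with EDTA. Albumin will show whether the cells can respond.

Third, I will hold at −60 mV and step for 1.5 s, every 10 s, up to +60 mV. Using the measured reversal potential, I will calculate G = I/(V − Vrev) and fit G = Gmax/[1 + exp(−zF(V − V½)/RT)] for the midpoint V½. A smaller protein shift in EDTA would fit either metal removal or gating near its limit.

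Fourth, I will take any effect into transfected cells, repeating the four conditions there. A full response from H140A, with its poor zinc binding, would weigh against scavenging. S3–S4 loop swaps and mutations will probe for a contact, though H193 also binds zinc and needs cautious reading.

Finally, I want FRET or single-molecule colocalization, controlled with an unrelated protein of similar mass. Until then I can report activation only. Even afterward, some contribution from metal removal will remain possible.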